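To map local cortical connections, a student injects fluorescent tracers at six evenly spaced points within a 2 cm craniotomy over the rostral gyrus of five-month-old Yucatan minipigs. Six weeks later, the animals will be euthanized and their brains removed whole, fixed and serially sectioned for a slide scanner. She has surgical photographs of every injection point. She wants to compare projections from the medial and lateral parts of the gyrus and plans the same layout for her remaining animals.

**1. Under what circumstances would evenly spaced injections cause trouble in pigs of this age?**

They cause trouble when the sites must be viewed through the original opening weeks or months later. As the skull grows and remodels, lateral cortex tends to pass beneath the rim within 1–3.5 months, whereas medial cortex remains accessible. One would then inject toward the midline and seek missing label under the lateral bone, although the size of the shift is not established.

**2. Does that concern apply to her measurement?**

It does not, because she images sections from a brain that has been taken out of the skull. The bone will still remodel, but it cannot block the scanner's view of any site.

**3. How should she proceed?**

She should keep all six positions, identify them from her photographs and the needle tracks, and section the whole injected region as usual. Crowding the tracers medially would sacrifice the very comparison she wants. If a site lacks label, she should check delivery, tissue processing and section coverage.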